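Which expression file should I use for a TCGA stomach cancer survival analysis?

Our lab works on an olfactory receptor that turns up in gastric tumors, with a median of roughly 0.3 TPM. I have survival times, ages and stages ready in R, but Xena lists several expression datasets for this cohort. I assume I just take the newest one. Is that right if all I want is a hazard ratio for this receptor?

Take two: GDC STAR TPM and legacy RSEM. The newest can be your primary source, provided you commit to that before seeing any survival results.

Your receptor is represented by few reads, so how they get assigned can reshuffle your patients. For such genes, the correlation between pipelines can be as low as roughly 0.4, enough to change your answer in either direction. You would never notice from one file.

Both files are already log-transformed. Restrict them to primary tumors from shared patients, matching aliquots if you can. Get Spearman and Pearson correlations, and count how often the files agree on who is above or below the median. Coin flipping would manage about 50%.

Then apply `scale()` to each expression column within that subset and run `coxph(Surv(time, event) ~ z + age + stage)` twice on exactly the same rows. Publish both per-SD hazard ratios and intervals, with the agreement figures and release names.

If they tell different stories, say the result is sensitive to processing and keep your original primary. This check cannot tell you which file is closer to the truth.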